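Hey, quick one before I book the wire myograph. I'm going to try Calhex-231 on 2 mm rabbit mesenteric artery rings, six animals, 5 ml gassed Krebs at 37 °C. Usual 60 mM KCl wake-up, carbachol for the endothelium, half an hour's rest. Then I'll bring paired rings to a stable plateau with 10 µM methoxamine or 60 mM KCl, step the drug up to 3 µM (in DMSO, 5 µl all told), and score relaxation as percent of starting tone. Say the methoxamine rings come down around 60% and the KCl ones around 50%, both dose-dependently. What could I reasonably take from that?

The DMSO rises with each dose, and it can relax arteries, so in principle it could mimic a concentration response. But 5 µl in 5 ml is only 0.1% at the end. At that level I'd expect roughly a few percent change in tone at most, whereas halving a contraction generally takes concentrations in the percent range. The added volume is too small to matter for temperature or dilution either.

Tone can also fade during a cumulative curve, particularly with an alpha-1 agonist. Starting from stable plateaus, though, spontaneous losses of 50 to 60% with both stimuli are unlikely. A vehicle-matched time control would measure both small effects together, and I wouldn't expect it to change your conclusion.

The KCl rings tell you most about mechanism. At 60 mM, potassium holds the muscle depolarized, largely removes relaxation through potassium channel opening, and makes tone depend mainly on voltage-gated calcium entry. Methoxamine tone relies partly on that same entry. An action confined to alpha-1 receptors or hyperpolarization should therefore largely spare the KCl response.

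You could reasonably conclude that Calhex-231 relaxes these arteries concentration-dependently, removing about half the tone by 3 µM, probably through a step shared by both contractions. Reduced L-type calcium entry is the leading candidate, though tension alone can't separate channel block from an action further downstream. I wouldn't read selectivity into 60% versus 50%, or attribute the effect to the calcium-sensing receptor just because that is the drug's nominal target. Go ahead and book it.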